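A cell line that rejects the standard control looks useless for studying viral entry. Yet some such lines admit particles with other coat proteins, probably because only the control's route is blocked. Dividing by that control inflates their scores.

Calcium imaging has a similar weakness. One fluorescence signal is divided by another to cancel fading, but the two can fade at different rates, distorting the cell's apparent recovery. In both cases, the reference varies unnoticed.

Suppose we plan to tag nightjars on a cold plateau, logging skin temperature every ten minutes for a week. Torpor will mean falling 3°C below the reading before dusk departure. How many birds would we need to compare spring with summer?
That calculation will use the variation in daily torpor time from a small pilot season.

Here the departure reading is the reference. In bats at cool sites, it can be cold, as can the commonest reading, which lowers the cutoff and hides torpor. If nightjars behave likewise, the pilot will understate spring torpor and give a misleading sample size.

That is only a suspicion, so first plot the pilot traces and see whether departures follow warm plateaus. If they don't, try the rule used for bats: pool each individual's readings, take the 80th percentile and subtract 3°C. Confirm that the percentile lands among truly warm readings, which requires more than about a fifth of the record to be warm. Only then estimate the variation and choose the number of birds.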